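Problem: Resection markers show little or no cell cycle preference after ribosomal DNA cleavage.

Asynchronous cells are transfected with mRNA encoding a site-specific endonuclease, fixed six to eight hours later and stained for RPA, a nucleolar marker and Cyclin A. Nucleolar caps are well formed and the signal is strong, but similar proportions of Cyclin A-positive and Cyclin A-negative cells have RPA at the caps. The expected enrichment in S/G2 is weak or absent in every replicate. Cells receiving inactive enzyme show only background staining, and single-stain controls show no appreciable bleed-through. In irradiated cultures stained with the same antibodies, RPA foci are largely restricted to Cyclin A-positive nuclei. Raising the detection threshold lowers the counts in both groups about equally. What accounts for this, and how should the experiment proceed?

The likeliest explanation is that you are fixing too late. Ribosomal DNA resection is largely confined to S/G2 for the first two hours after mRNA transfection, but G1 cells start accumulating RPA at about four hours, so by six both can be positive. Repeated cutting may create persistent breaks that even G1 cells resect, or G1 resection may simply be slow. Your inactive enzyme, irradiation and threshold controls argue against a staining problem.

Timing varies with the cell line, so fix at zero, one, two, four and six hours, or at two if you can only take one sample. Confirm comparable early damage in both groups with γH2AX. Count RPA inside nucleoli as well as at caps, set the threshold with inactive enzyme, and plot the percentage of damaged cells that are positive in each group. If the curves separate early and then converge, report prompt S/G2 resection and late G1 resection separately. Measure RPA intensity per cap too, since G1 cells could resect less extensively, and try lower mRNA doses if the response saturates. Keep irradiated cells alongside as your reference for normal phase restriction.

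If early samples also show no preference, some Cyclin A-negative cells may not be in G1. Early S cells have little Cyclin A, and heavily damaged G2 cells can lose it through p53 and p21, although even eight hours is fairly early for that. To check, add 10 µM EdU 30 minutes before transfection, leave it in until fixation, and measure integrated DAPI intensity. Count only EdU-negative, Cyclin A-negative, 2N cells as G1. If they retain RPA caps, misclassification is excluded. If the S/G2 preference appears, use this gating from now on. Should the gates be ambiguous, arrest an Rb-proficient line such as RPE-1 with 1 µM palbociclib for 24 hours and cut with the drug still present.

Finally, confirm that the RPA reflects resection, since it can also bind the displaced strand of R-loops. Prelabel with 10 µM BrdU for 24 hours, stain without denaturation, and test whether CtIP depletion or 50 µM mirin reduces both signals. Use separate coverslips from the EdU experiment, because many BrdU antibodies cross-react. Score cap formation too, as mirin can impair the ATM signalling that drives it. If RPA persists, test its sensitivity to RNase H1 overexpression.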